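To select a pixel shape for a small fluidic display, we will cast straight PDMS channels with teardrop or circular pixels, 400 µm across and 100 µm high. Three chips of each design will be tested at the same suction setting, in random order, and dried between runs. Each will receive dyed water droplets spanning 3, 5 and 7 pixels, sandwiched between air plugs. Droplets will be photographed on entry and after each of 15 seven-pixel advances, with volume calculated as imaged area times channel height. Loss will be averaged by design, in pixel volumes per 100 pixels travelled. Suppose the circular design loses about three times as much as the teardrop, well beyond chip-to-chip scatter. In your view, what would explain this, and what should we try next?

A droplet leaves liquid behind when its rear meniscus fails to sweep a pixel cleanly. In a circular pixel, the walls converge sharply towards the outlet, so air can reach the neck before the sides have drained and pinch off small pockets. A teardrop's gradual taper lets the meniscus withdraw more smoothly. This loss recurs at every pixel, so a modest difference accumulates over the 105 pixels travelled.

The point most worth weighing is whether area times height measures volume fairly in both shapes. It ignores meniscus curvature and slight flexing of the PDMS. However, the channels share the same height, and each droplet is compared with itself after whole-pixel advances, so these errors should largely cancel. They would not produce a steadily accumulating threefold difference. Evaporation and uptake into PDMS should also be similar for the two designs over comparable run times, which would tend to shrink the ratio. Replicate chips, random order and drying between runs make fabrication variation or prior wetting unlikely explanations.

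The best explanation is therefore that the circular pixels strand more liquid as the trailing meniscus passes. Choose the teardrop, and look in the existing photographs for dye left in emptied pixels to see where the residue forms. Next, vary the taper angle and neck width to reduce that residue while keeping reliable pinning at each pixel, then test the best shape across several suction settings in the display's actual layout.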